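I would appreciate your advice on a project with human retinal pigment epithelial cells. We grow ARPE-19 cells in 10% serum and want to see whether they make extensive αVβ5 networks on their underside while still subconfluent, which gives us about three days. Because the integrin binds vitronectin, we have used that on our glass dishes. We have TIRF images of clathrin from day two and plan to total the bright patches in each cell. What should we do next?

Add fibrillar collagen I before drawing any conclusion. In C2C12 myoblasts it brings out large networks within three days, while vitronectin takes around ten, so a negative result on your dishes might only reflect timing. That guidance comes from illustrative images of another cell type. Run both surfaces and record what fraction of your cells have networks on days one, two and three.

For the gel, keep everything cold and blend 400 µL of rat-tail collagen (3–4 mg/mL) with 50 µL each of 10× DMEM and 10× reconstitution buffer. You want 26 mM bicarbonate, 20 mM HEPES and roughly pH 7.4. Centrifuge it (9,000 g, 3 minutes, 4 °C) and apply a film thin enough for TIRF. After 5 minutes on ice, let it set for 30 minutes at 37 °C with 5% CO₂, and add cells while it is moist.

Totaling clathrin patches measures plaques and pits, and overlooks the uncoated bulk of a network. Instead, segment interconnected areas that have αVβ5 and stonin1 but no paxillin. Then report separately what proportion of that area contains clathrin.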